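Can a precaution ruin the measurement it was meant to improve? I have been reading about sequencing microbes from blood cultures. Removing human cells first sounds sensible, but gains little and can give impure DNA that disables the sequencer's pores, probably through carried-over contaminants. Whatever a preparatory step leaves behind, the next step has to endure.

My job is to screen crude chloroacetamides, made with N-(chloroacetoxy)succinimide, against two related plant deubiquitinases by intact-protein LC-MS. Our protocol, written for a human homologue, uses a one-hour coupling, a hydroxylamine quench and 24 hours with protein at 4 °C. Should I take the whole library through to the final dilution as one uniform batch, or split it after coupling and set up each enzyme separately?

My precaution is the quench, which destroys spare ester but leaves hydroxylamine in the sample. The vulnerable part here is probably the protein itself, rather than the instrument. Hydroxylamine deprives OTUD7B and ZRANB1 of their signal, yet OTUD7A, a near relative of OTUD7B, withstands it. I can't predict either plant enzyme, and a uniformly quenched batch might hide every hit for one or both.

I'll split the library. Before using it, I'll compare each enzyme's absolute signal after a full incubation with DMSO, hydroxylamine alone, and quenched and unquenched amine-free reactions. A tolerant enzyme gets an aliquot quenched just before use, at the tested concentration. A sensitive one gets no quench, provided the unquenched blank leaves it largely unmodified. Skipping my precaution does have a price, since spare ester can acylate protein, so I'll run reagent-only wells, exclude multiple labelling and retest hits after purification.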